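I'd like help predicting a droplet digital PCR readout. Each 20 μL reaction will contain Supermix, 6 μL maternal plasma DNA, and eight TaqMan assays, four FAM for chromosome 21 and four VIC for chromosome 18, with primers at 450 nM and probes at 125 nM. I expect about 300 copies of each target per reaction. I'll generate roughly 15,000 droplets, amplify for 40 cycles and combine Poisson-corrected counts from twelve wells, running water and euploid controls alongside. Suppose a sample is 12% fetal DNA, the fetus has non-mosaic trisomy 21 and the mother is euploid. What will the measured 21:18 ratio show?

The ratio should be about 1.06, against about 1.00 for your euploid controls, with most runs falling roughly between 1.03 and 1.09.

The maternal 88% contributes two copies of chromosome 21 and the fetal 12% contributes three, averaging 2.12 copies for every two of chromosome 18.

Four targets at 300 copies give 1,200 copies per chromosome per well. Assuming droplets of about 0.85 nL, 15,000 droplets sample nearly two-thirds of the reaction, so twelve wells count roughly 9,000 molecules per chromosome. That puts the counting error on the ratio near 1.5%, making a 6% excess about four standard errors above 1.00.

Could eight assays in one reaction interfere enough to distort this? They would have to make occupied droplets look negative, or empty ones look positive. Only about 5% of droplets will be positive in each channel, so most occupied droplets contain a single target and there is little competition for reagents. The extra probes raise background fluorescence, and differing assay efficiencies may broaden the positive cluster, but after 40 cycles at these concentrations positives should still clear the threshold. Their exact brightness does not affect the count, and any small, consistent channel bias would also appear in the euploid controls and normalise out.

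Expect the water wells to be essentially empty and the trisomic sample to sit about 6% above the euploid baseline.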